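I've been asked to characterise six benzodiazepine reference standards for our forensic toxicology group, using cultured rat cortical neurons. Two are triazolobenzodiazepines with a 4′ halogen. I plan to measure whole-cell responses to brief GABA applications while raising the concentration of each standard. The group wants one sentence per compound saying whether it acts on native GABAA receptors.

The sentence I could most easily get wrong is "this one does nothing". In cells expressing human α1β2γ2, some 4′-halogenated benzodiazepines look inert alone and inhibit when flumazenil is added. A triazolobenzodiazepine is among them. My neurons carry a mixture of subtypes, and the effect hasn't been established in neurons, so I need to find out directly.

First I'll determine the GABA EC10 in these cultures. The 2 µM used for the recombinant receptor may be wrong here. I'll also check that diazepam potentiates and that 3000 nM flumazenil stops it.

Then comes the essential part. Each standard that seems to do nothing gets a complete series, 0.96 to 3000 nM, both with and without 3000 nM flumazenil, in at least four independent culture preparations. I'll perfuse each concentration ahead of the GABA pulse so it has time to act, keeping flumazenil in both solutions for that arm. Each arm gets normalised to its matching vehicle recordings. What I'm looking for is a response smaller than the one to GABA plus flumazenil.

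If I see that, I'll take three readings per neuron: GABA, GABA with flumazenil, and that mixture with 3000 nM standard. Sister neurons given flumazenil without the standard, on the same schedule, will let me correct for rundown. A third reading well under the first two means the standard does more than undo an effect of flumazenil. If flumazenil lifts the response and the standard just brings it back, I'll repeat with an antagonist that doesn't move the baseline.

These recordings won't locate a binding site, so my sentences will describe only the currents. For a confirmed fall I'll write "inhibits GABA currents in rat cortical neurons in the presence of flumazenil". For two flat curves I'll write "no detectable modulation under the conditions tested". I'm requesting enough coverslips for both arms.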